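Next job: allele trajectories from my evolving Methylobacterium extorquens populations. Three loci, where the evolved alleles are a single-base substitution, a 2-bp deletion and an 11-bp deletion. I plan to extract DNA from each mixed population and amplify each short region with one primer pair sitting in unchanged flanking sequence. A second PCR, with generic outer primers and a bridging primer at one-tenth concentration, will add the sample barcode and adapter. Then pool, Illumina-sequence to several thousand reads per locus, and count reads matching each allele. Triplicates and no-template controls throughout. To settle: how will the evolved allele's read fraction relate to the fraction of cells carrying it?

Let's follow both alleles from cell to read and see where they could be treated differently. They share a tube, primer sites, bridging primer and barcode, so overall yield and barcode efficiency cancel within each sample.

What doesn't automatically cancel is the internal sequence, because an efficiency difference compounds. To turn a true 50% into 60%, we need a 1.5-fold bias, or about 1.4% per cycle over thirty cycles. A substitution or 2-bp deletion is unlikely to do that. The 11-bp deletion is the best candidate, especially if it removes a hairpin in this GC-rich DNA, but both short products should have ample time to extend. Even a 10% cumulative advantage only moves 50% to about 52%. We should count against both explicit allele sequences so that gapped reads aren't penalised.

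We are also counting chromosomes and reporting cells. If evolved cells carried substantially more genome copies or lysed more readily, that would not cancel. But these are close relatives harvested from one culture, and nothing here suggests a large difference, particularly with thorough lysis at a consistent growth stage.

So we expect the evolved read fraction to track the fraction of cells approximately one to one at all three loci, within a few percentage points. Several thousand reads give roughly one point of sampling error at mid-range, while miscalls limit the substitution below roughly 1%. Known mixtures of ancestral and evolved cells would confirm this, but we shouldn't expect to need much correction.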